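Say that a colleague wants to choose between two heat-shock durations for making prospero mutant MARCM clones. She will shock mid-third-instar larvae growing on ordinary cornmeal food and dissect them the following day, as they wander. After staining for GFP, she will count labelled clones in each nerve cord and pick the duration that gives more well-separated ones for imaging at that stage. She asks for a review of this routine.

Her GFP count suits the question. Label loss becomes a concern when late-induced clones spend about a week in larvae that sterol-free food has kept from pupariating. Many of their neuroblasts then look quiescent and lack GFP despite retaining Miranda, which can be mistaken for regression. Her larvae are developing normally and will be fixed after one day, so there is no extended larval period. She can follow the usual procedure.

1. Collect eggs over a short window and rear the larvae at similar density and constant temperature, so that both groups reach the mid-third instar together.

2. Divide larvae of the correct genotype between the two durations. Use the same water bath and the same kind of vial, with several vials for each treatment. Consistent heating matters most here, since it is the variable she is comparing.

3. Return the vials to the rearing temperature and dissect both groups at the same interval after the shock.

4. Fix for at least five minutes in 4% formaldehyde/PBS. Stain with chicken anti-GFP at 1:1000 in 0.5% Triton/PBS, then wash, apply a fluorescent secondary antibody and mount.

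5. Image the full depth of each cord with the same settings, and code the files so that she scores them without knowing the treatment.

6. Count each distinct group of green cells as a labelled clone, following it through adjacent sections to avoid counting it twice. Note which groups touch or are too close to separate.

7. Summarize the well-separated clones per cord for each vial, including cords with none, and compare the durations across vials.

She should go ahead as planned and adopt the heat shock that yields the most well-separated GFP-positive clones.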